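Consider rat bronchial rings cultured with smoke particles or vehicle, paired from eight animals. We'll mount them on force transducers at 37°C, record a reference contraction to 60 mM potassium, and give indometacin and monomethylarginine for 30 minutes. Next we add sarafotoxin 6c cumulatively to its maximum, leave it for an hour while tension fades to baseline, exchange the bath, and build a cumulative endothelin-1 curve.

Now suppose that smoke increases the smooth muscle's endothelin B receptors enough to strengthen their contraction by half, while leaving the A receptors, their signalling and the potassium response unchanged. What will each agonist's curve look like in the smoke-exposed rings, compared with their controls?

Let's follow the receptors through the sequence. Sarafotoxin 6c selectively activates B receptors, so our first curve reports their contraction. The hour at maximal concentration then desensitizes them. Endothelin-1 can activate both types, but by the time we add it, essentially only A receptors should be available to respond.

We should ask whether that removal works equally well in both groups. Smoke-exposed rings start with more B receptors, so any surviving or recovering fraction would be larger in absolute terms and wouldn't cancel with pairing. It could look like an enhanced A response. For that to matter, though, a substantial part of the B response would have to return. We have watched tension fall to baseline with a maximal agonist concentration still present, and these receptors bind the peptide tightly and are largely degraded after internalization, so a bath exchange is unlikely to restore them quickly. As a rough illustration, even 10% recovery would leave a difference between groups of only 5% of the control B response, and less would show once A receptors were contracting the same muscle.

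What else differs between our rings? Smoke could alter epithelial release of prostanoids or nitric oxide, but indometacin and monomethylarginine suppress those routes in both groups, leaving little room for that to distort the comparison. Our potassium reference is unchanged by assumption, so dividing by it neither creates nor hides an effect.

We therefore expect the sarafotoxin 6c curve to be taller after smoke, with a maximum about 1.5 times control when expressed relative to potassium. It may also move somewhat leftward, depending on receptor reserve. The subsequent endothelin-1 curves should essentially overlap, with the same maximum and potency, because they report the unchanged A receptors.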